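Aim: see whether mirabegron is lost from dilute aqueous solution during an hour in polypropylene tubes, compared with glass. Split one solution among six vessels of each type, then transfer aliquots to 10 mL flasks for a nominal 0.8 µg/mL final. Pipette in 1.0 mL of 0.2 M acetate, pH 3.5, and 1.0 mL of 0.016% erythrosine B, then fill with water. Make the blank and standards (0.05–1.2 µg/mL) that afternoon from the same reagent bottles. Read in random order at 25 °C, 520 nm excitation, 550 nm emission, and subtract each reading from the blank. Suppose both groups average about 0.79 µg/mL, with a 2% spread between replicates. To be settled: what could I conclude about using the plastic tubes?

Because you measure a drop from the blank, anything that changes the dye's fluorescence can look like a change in drug. Erythrosine B ionization is sensitive to pH around 3.5, and a dye volume error shifts the whole fluorescence reading, so both deserve a thought. To hide a real loss, however, they would have to raise the apparent concentration specifically in the polypropylene group. Your samples, blank and standards share the same reagent bottles, so a slightly misadjusted buffer is absorbed by the calibration. Small buffer volume errors barely change pH, and dye pipetting errors are already included in your 2% spread. Reading in random order at a fixed temperature also makes a group bias unlikely.

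Agreement between the groups could also mean that glass and plastic both remove drug, since a protonated amine can adsorb to glass. But both give about 99% of the nominal concentration, well within the calibrated range. With independently prepared standards, that leaves little room for a meaningful shared loss.

You can conclude that polypropylene causes no detectable loss of mirabegron relative to glass over one hour, and that the tubes are suitable for this step. Taking the 2% spread as a standard deviation, six vessels per group give a rough 95% interval of ±2.6% on the difference, so a loss of 5% would very likely have shown, while 1–2% could go unnoticed. This applies to the tube type, fill volume, solution and concentration you tested, meaning the concentration in the tubes before dilution. Much weaker solutions or longer storage would be a separate question.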